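When you silence a brain region to tell incoming axons from local neurons, the axons can lose most of their firing too. In anesthetized mouse visual cortex, recorded with Neuropixels probes along layer 4, a large dose of cortical muscimol cuts average thalamocortical axon firing by about 80% and nearly silences cortical neurons. Requiring an unchanged rate would therefore misclassify real axons as cortical. Results differ between labs, however, so check the effect in your own preparation.

The axons keep some firing because their spikes come from the thalamus. Why the rate drops is unsettled. Lost corticothalamic feedback or activation of presynaptic GABA-A receptors could explain it, but so could muscimol reaching the thalamus.

1. Label candidates by waveform first. Keep small, multipeaked or widespread clusters that pass quality controls. Average up to 50,000 spikes, correct channel sampling offsets and clip the display at 5 µV. Look for a second peak lasting over 1 ms and spanning more than 10 Neuropixels 1.0 channels.

2. Record a baseline, ideally with a vehicle control. Inject 100 nL of 2.5 mM muscimol into the cortex next to the probe, wait about 5 minutes and repeat if cortical neurons remain active.

3. Compare candidates with their cortical neighbors. Reduced but persistent firing beside nearly silent neurons argues against a local source. Unchanged firing beside silenced neighbors also fits axons, and means the drop does not apply in your preparation. If both groups go silent or both stay active, the test is uninformative, so review dose and spread. Individual axons and neurons may overlap, so muscimol alone cannot settle a unit's identity.

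4. Where possible, confirm while the cortex is still silenced by injecting 100 nL of 100 µM tetrodotoxin into the source nucleus, here the dorsal lateral geniculate. Near-total loss of the remaining firing supports thalamic origin, while persistence suggests another source or a missed injection.

Don't assume that the size of the drop under muscimol carries over to awake animals, lower doses, other silencing methods, or other pathways or species.

The usual expectation still holds for units with ordinary somatic waveforms, which muscimol nearly silences as a group. If you record the soma in the thalamus, you already know its origin and need no muscimol test.

Do not reject a candidate just because muscimol sharply lowers its rate. Treat it as a putative thalamocortical axon if it has the waveform and keeps firing beside nearly silent neighbors, then confirm by silencing the thalamus while the cortex is still suppressed.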